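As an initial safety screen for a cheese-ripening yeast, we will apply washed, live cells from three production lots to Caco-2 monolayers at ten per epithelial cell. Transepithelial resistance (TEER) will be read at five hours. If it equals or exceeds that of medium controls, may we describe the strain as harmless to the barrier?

This comparison bundles the presence of a material with its specific action, so something that any similar material would do can look like a particular virtue. Enzyme-deficient beetle larvae are partly rescued even by unrelated protein, probably as nourishment.

Your reassuring result could be similarly generic. Both benign and damaging yeasts increase TEER over roughly the first six hours, perhaps by adding their own resistance, so a strain that was opening junctions could pass.

That reading would leave barrier integrity undetermined. Restrict TEER to qualifying the monolayers, and base the claim on tracer passage. Apply 1 mg/mL Lucifer Yellow with the yeast and measure basal accumulation hourly for no less than seven hours. Require no excess leakage or cell death, together with preserved ZO-1 and occludin, before reporting no detectable damage.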